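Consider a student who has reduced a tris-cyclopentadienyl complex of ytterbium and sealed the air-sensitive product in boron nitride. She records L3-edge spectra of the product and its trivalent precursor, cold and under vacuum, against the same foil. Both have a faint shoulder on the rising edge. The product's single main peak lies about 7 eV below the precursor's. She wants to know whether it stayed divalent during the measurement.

Comparing peak positions is the natural first move, and here it is correct. It becomes unreliable for 4fⁿ5d¹ ions such as Ho(II) in this ligand family, whose peaks barely shift. Those require checking that the precursor's second-derivative minimum, 2–3 eV below its peak, has vanished. Ytterbium, however, accepts the electron into 4f, which lowers the peak by 7–8 eV and leaves the shoulder in place. The student should simply inspect early and late scans for a peak at the trivalent position. If none appears, her product remained predominantly divalent.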